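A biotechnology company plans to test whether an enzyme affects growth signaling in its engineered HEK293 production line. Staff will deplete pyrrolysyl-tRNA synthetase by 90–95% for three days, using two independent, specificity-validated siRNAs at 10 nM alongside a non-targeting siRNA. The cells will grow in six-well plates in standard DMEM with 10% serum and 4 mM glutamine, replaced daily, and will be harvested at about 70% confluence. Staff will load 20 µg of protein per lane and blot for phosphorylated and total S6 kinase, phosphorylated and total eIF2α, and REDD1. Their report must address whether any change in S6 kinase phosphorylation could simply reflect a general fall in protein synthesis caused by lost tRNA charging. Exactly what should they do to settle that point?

For an ordinary synthetase, this would be a real concern. Depletion can leave tRNA uncharged, activating GCN2, raising eIF2α phosphorylation and inducing REDD1, which restrains mTORC1. Slower translation can also spare amino acids and raise S6 kinase phosphorylation. The usual response would be a puromycin incorporation assay and a second synthetase knockdown for comparison. First, though, consider whether your cells have any relevant charging to lose.

Pyrrolysyl-tRNA synthetase comes from certain archaea and bacteria, and human cells have none of their own. In your line it must be introduced, presumably with its amber-suppressing tRNA to incorporate a noncanonical amino acid. It does not charge the human tRNAs that sustain general translation. Moreover, standard DMEM with serum supplies neither pyrrolysine nor a synthetic substitute, and human cells do not make pyrrolysine. Its tRNA should therefore be essentially uncharged in both control and depleted cells.

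Could it use an ordinary amino acid instead? The enzyme discriminates strongly against them, and trace mischarging by an engineered variant would affect amber readthrough rather than the decoding of sense codons. Could depletion release uncharged tRNA and provoke stress? That is a remote possibility, but it would not be lost charging, and your eIF2α and REDD1 blots already look for such a response. Nutrient exhaustion and crowding are unlikely with daily feeding and harvest at 70% confluence, while agreement between two validated siRNAs would argue against off-target effects.

You need no additional experiment to settle this point. Run the study as planned, and state in the report that the enzyme is foreign to human cells, does not charge their native tRNAs and has no amino acid substrate in this medium. Its depletion therefore removes no charging on which general protein synthesis depends.

I am highly confident of that argument for the medium you describe. I expect eIF2α phosphorylation and REDD1 to stay unchanged, and probably S6 kinase phosphorylation too. If the latter does shift with both siRNAs, it will need a different explanation.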